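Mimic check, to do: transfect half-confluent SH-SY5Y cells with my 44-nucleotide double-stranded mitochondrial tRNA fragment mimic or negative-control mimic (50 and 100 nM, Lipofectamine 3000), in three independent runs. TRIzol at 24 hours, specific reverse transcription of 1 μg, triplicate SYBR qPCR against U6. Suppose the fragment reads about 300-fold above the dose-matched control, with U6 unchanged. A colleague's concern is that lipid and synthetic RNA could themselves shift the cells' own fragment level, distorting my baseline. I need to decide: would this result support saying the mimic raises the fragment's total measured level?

The baseline here comes from cells given the same lipid and the same dose of synthetic RNA as the test cells. Transfection stress could plausibly alter tRNA cleavage or mitochondrial RNA turnover, so that baseline may differ from the level in untouched cells. However, any general effect of transfection is shared by both arms. To create the result artificially, the control would have to suppress the endogenous fragment by hundreds of times while the mimic did not. A 300-fold difference is a little over eight PCR cycles, whereas a plausible stress effect is roughly one or two. Such a shift could alter the exact ratio without threatening its direction, and unchanged U6 with equal RNA input argues against a normalisation artefact.

A separate consideration is what the extraction collects. TRIzol recovers mimic held in endosomes or in complexes stuck to the cells along with any that has reached the cytosol, and the assay will not ordinarily distinguish synthetic from endogenous copies of the same sequence. Trapped material could account for much of the signal. That would matter for a claim about functional dose or delivery to mitochondria, but it is legitimately part of the total measured level.

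The result would therefore support the statement. Suitable wording is that mimic transfection raised the total measured fragment level about 300-fold over the dose-matched negative control at 24 hours, normalised to U6, with the value given for each dose. Untreated or lipid-only wells would show whether transfection itself moves the endogenous level, but they are not needed for this conclusion.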